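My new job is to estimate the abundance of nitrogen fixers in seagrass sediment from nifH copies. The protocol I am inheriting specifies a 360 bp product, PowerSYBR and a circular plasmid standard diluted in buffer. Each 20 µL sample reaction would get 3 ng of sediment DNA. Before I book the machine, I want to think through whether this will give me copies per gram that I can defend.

Even a million copies of my plasmid weigh only a few picograms, so the sediment wells will hold hundreds of times more DNA than that standard. This matters with PowerSYBR and long products. DNA-poor wells amplify less efficiently, and DNA-rich samples read against them come out too high. A good slope would not reassure me, because it can coexist with that gap.

The remedy is to give every well some non-target DNA. Carrier lifts the poor wells while barely changing the rich ones, largely closing the gap and reducing the overestimate.

I should still be modest about the absolute numbers, since DNA-rich samples can read about threefold high against a circular plasmid even with carrier. Linearizing the standard is the first thing to try for that remainder, though its effect on it is untested.

After making sure the nifH primers do not match pUC19, I will add 100 ng of it per 100 reactions to the master mix. That gives 0.05 ng/µL final in every standard, sample and blank.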